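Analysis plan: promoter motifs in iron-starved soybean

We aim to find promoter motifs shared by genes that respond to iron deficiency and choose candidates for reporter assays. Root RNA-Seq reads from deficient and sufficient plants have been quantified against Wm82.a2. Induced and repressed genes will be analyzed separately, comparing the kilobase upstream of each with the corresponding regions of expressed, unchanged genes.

The choice of Wm82.a2 matters here, because its gene set includes dozens of ribosomal DNA segments. Unequal rRNA carryover could send them through ordinary expression filters into one input set. Their repeated flanking sequences could then yield convincing motifs unrelated to iron.

Before extracting promoters, we will screen all transcripts against nuclear and organellar rRNAs. The initial threshold will be 90% identity over 100 bases, with manual review near the boundary. Matching models will be excluded from both target and background sets, and normalization and testing will be run without them, using one entry per locus. Ribosomal protein genes will remain eligible.

We will record set sizes before and after exclusion. One set could shrink by a quarter to a third, although the evidence for that figure is sparse and our own loss may be negligible.

As a check, we will plot each library's proportion of rRNA reads by iron supply and extraction batch. Genes that follow this proportion within treatments will be reviewed before their promoters are chosen for reporter assays.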